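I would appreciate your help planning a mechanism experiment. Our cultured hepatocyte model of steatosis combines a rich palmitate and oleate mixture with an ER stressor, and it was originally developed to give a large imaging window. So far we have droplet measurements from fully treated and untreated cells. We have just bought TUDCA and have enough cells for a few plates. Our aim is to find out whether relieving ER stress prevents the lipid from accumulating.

The natural first move is to add TUDCA to your existing mixture, but that risks a false negative. A chaperone that reduces lipid when palmitate is low can appear inert when palmitate is high. Rich mixtures generate much of their signal without the stressor, although this accounts for only part of the lost rescue.

Spend your first plate finding the right load. Use palmitate at 0, 50, 100 and 200 µM over a constant 25 µM oleate, which gives the cells something to store. Split each load into wells with and without 1 µM thapsigargin, then split again for pretreatment with 500 µM TUDCA or vehicle. With carrier, thapsigargin-only and TUDCA-only controls, triplicates fill 57 wells. Base your main test on 0 and 50 µM.

After 18 hours, quantify lipid per cell. Within each load, let F be fatty acids alone, S be fatty acids plus stressor, and R be that combination plus TUDCA. Then (S − F)/S tells you what share the stressor supplies, and (S − R)/(S − F) tells you how much of that TUDCA prevents. When S and F nearly coincide, the second ratio is mostly noise.

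Spend the remaining plates on independent confirmation at the lightest load where S is convincingly above F. Trust your pilot over my suggested concentrations, which have thin support across cell sources and albumin ratios.

Reserve wells for CHOP and spliced XBP1 at roughly 4 hours, since an overnight sample may miss them. You cannot interpret unchanged lipid unless TUDCA lowers these. Also watch for nuclear loss and for lipid lowering in stressor-free wells. A 24-hour pretreatment with 20 µM obeticholic acid should show that even the richest condition can respond to a drug.

Should TUDCA work only at light loads, limit your claim of ER stress involvement to them, and note that it is not a fully specific probe.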